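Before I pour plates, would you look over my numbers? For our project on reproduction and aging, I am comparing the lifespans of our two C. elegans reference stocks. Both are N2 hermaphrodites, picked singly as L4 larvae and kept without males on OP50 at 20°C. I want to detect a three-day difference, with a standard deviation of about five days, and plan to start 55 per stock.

Your numbers are reasonable. For 80% power at two-sided 5% significance, you need about 16 × (5 / 3)², or 45 age-related deaths per stock. With roughly 90% retention, that means starting 50, so 55 leaves a margin.

Much larger cohorts are called for with spermless females such as fog-2 mutants. Over half of those can rupture at the vulva if never mated, and even a day with males can cause internal hatching in about half, leaving 40–45% either way. Mated hermaphrodites can suffer heavy hatching losses too. Your animals are self-fertile N2 and never meet males, so neither circumstance applies and the usual allowance is appropriate.

Go ahead with the standard assay. Transfer adults away from their progeny while they lay, score survival regularly, and censor the few that hatch larvae internally or dry on the wall. Compare the stocks with Kaplan–Meier curves and a log-rank test.

Loss rates are not consistent across laboratories, so check the 90% figure against your own records and note the day and cause of each exclusion.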